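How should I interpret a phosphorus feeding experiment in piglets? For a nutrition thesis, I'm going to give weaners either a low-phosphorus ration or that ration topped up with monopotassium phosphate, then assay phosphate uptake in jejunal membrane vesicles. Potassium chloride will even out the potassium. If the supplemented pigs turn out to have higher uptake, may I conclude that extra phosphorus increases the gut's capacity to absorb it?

Not from those two rations. Monopotassium phosphate is an acidic salt, while potassium chloride, like sodium chloride, is neutral. You would be testing phosphorus and acid as a package.

Rats show why an increase deserves a second look. Feeds supplemented with dihydrogen phosphates can boost their intestinal uptake, yet the boost is missing from jejunal vesicles when the feeds all sit at pH 7.2. Pigs might be different, and results already vary by research group, so check in your own herd.

Mix another ration with the same total phosphorus, supplied by K2HPO4 and NaH2PO4. About 70:30 by weight is a starting point from rodent diets, but pig feed has its own buffering capacity. Measure the pH of each ration using a fixed feed-to-water ratio, and adjust the salt proportions until the new one matches your low-phosphorus feed. Then rework the potassium and sodium balance.

Run a few pens on each of the three rations simultaneously, with common feeding and sampling times. Write that phosphorus increases uptake only if the pH-matched pigs also exceed the controls. Otherwise, attribute any increase to the monopotassium phosphate ration.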